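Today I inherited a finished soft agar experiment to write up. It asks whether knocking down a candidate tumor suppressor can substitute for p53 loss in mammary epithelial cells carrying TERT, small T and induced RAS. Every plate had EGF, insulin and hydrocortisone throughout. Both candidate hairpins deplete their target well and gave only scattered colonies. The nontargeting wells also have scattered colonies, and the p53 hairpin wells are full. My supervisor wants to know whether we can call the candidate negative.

The usual approach is to compare each hairpin with the nontargeting control in complete medium, and its weakness is that continuous supplements can let p53-intact cells form colonies. A real effect then disappears into a high background. If I saw that, I would replate with RAS induced, hold back EGF, insulin and hydrocortisone for three days, and then restore them.

My nontargeting wells are sparse, though, and the p53 knockdown wells are full. Complete medium already separates the two, so the assay had ample room to reveal a hairpin that acts like p53 loss. I have no reason to repeat it with a withdrawal step.

I will apply one colony size threshold to all wells, divide counts by cells seeded, and compare each candidate hairpin with the nontargeting control across biological replicates. The figure will show confidence intervals, the p53 control and the depletion data. I can tell my supervisor that this degree of candidate knockdown does not substitute for p53 loss under these culture conditions.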